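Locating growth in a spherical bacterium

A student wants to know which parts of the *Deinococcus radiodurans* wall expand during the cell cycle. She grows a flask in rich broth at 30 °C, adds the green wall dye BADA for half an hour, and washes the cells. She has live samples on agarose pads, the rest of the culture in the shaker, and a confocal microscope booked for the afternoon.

Most people would equate brightness with growth, but here BADA labels the outer wall and leaves growing septa essentially dark. Evidence is limited, so confirm this by including Nile Red, which reveals every septum. Image newly separated pairs after washing and one doubling later. First measure one cell's green wall and red-only septum. Then measure both kinds of stretch around a daughter pair, excluding its new septum. Provided the label stays put, longer green arcs show peripheral growth, and longer red-only arcs show septum-derived growth. Expect both to lengthen.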